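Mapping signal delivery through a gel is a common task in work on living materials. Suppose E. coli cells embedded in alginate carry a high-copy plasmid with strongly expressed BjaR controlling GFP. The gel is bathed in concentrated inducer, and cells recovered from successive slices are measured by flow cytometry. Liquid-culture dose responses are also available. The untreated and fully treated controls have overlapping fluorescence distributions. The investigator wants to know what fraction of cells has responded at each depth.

A hasty count above a fluorescence threshold would misclassify cells. A strict gate misses responders and suggests poor delivery, while a loose gate counts leak as a response. Moving the gate cannot remove the overlap, so improve the sensor first.

Strongly expressed BjaR can be in such excess that it activates transcription without ligand and also depresses induced output. Cutting its translation a hundredfold or more can push the two populations apart, with perhaps tenfold less leak and a few times more signal.

1. Delete the activator in a control. If uninduced fluorescence disappears, proceed. Otherwise, address the reporter promoter or readthrough.
2. Give BjaR the very weak ribosome-binding site BBa_B0033, nominally 1% of BBa_B0034. This is the decisive change, since a medium site may leave a large surplus. Build an even weaker version with an inefficient start codon, and keep GFP translation strong throughout.
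3. Measure full dose responses for both versions and the original. Fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here c is concentration, b is baseline, a is plateau, h is the Hill coefficient and EC50 is the half-maximal concentration. Inspect a and b separately.
4. Confirm that each baseline is distinguishable from autofluorescence, because tiny denominators inflate ratios.
5. Choose the highest S/b at the lowest concentration that should count as successful delivery. Weakening raises EC50, so require that concentration to be at least EC50 × 19^(1/h). Stop when this margin is lost or the ratio stops improving. If trace amounts matter, the S107R substitution can restore some sensitivity.
6. Repeat the gel experiment, set the gate using new untreated and fully treated controls, and calculate the fraction above it in each slice.

The expected gains rest on one strain with a high-copy plasmid. Verify the separation with controls grown in the gel itself.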